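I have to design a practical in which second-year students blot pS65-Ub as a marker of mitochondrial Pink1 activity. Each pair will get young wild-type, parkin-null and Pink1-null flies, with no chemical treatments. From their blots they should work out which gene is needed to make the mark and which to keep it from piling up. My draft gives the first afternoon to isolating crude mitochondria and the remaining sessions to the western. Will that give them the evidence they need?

In untreated parkin nulls, the pS65-Ub build-up is conspicuous in whole-fly lysate, whereas crude mitochondrial fractions look much like wild type. Students who followed my draft perfectly would conclude that losing parkin makes little difference, and half the exercise would collapse.

I'll rewrite the first afternoon. Each pair will put ten flies per genotype into 180 µL of cold RIPA with protease and phosphatase inhibitors, add 1.4 mm ceramic beads, and beat for 10 seconds three times, icing between runs. The tubes then sit on ice for 10 minutes. A 5-minute spin at 21,000 × g follows, and the supernatant gets a further 10-minute spin. They'll assay protein and load 30 µg. The parkin lane should be far stronger than wild type, with the Pink1 lane defining background.

I would restore the isolation only if my own rehearsal showed it keeping the mutant's excess, using split batches at equal loading on a shared membrane and exposure. The learning goal doesn't require it, so the handout will specify direct lysis.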